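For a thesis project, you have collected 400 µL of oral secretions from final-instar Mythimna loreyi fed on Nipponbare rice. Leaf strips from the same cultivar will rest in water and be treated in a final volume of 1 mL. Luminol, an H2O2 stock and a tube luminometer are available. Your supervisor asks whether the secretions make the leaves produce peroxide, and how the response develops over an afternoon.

**1. Why might adding the secretions directly give the wrong answer?**

They suppress luminol emission even at 1:500 and can mask the whole burst. Diluting further reduces the stimulus too, while heat is unlikely to disable the inhibitor, which is unidentified but behaves like a small molecule.

**2. How should you prepare and apply them?**

Spin out debris, then dialyze unheated through a 3.5 kDa membrane, changing the cold water several times overnight. Use the retained fraction at 1:100, adjusted for swelling. If 300 µL were to become 360 µL, each assay would need (1,000 / 100) × (360 / 300) = 12 µL. Measure before dosing and about one, three and five hours afterward, with water controls. Convert to H2O2 using standards and subtract the baseline.

**3. What makes the answer trustworthy?**

In tissue-free tubes read after five minutes, 2 µM H2O2 should add about as much light to the working-strength preparation as to water. A large shortfall calls for more dialysis and standards made in that preparation. Even then, your answer covers only the large elicitors retained.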